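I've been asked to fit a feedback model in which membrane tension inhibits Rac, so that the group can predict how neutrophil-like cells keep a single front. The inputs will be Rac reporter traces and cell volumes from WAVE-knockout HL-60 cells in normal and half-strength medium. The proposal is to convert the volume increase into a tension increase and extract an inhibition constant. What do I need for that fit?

My constant would rest on a tension step that may be absent. These knockouts swell roughly twofold without any detectable sustained gain in tether force, even from their low baseline. Corrected Rac signalling can't vouch for that step either.

Since the outcome varies from lab to lab, I'll request paired volume and tether measurements on our cells, before dilution and across the imaging period, with an isotonic sham. If force clearly rises relative to sham, I'll use the measured values and control for other osmotic effects. Until then, I'll model Rac against osmolarity.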